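Can a cell hold more of something without acquiring it faster? Fly cells treated with Latrunculin A swallow fluorescent dextran slowly, but also release it slowly. Given enough time, they become as bright as untreated cells, and the uptake defect vanishes from view.

In yeast, an acetyl mark on newly laid histones hardly shows at a mended DNA break until the enzymes that remove it are inhibited. Rapid erasure probably hides it. Both signals reflect losses as well as gains.

Try this exercise.

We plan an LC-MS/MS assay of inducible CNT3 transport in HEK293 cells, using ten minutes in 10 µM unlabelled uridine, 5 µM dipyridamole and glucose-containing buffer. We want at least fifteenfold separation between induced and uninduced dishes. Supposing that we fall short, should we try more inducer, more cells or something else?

The solution begins with noticing that we measure a stock while restricting its outflow, which can enlarge it without extra inflow. Dipyridamole closes the equilibrative transporters ENT1 and ENT2. It may preserve uridine in controls much as enzyme inhibition preserves the histone mark, although this is untested, and here the gain is unwanted. We could waste weeks adjusting induction.

Change the inhibitor first. Dipyridamole raises uridine controls nearly fourfold and induced signals only twofold. Try 50 nM nitrobenzylthioinosine, which spares ENT2 and keeps controls low, beside dipyridamole and no inhibitor, each with substrate-free blanks. Let measured ratios decide for each substrate, since gemcitabine actually does best with dipyridamole.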